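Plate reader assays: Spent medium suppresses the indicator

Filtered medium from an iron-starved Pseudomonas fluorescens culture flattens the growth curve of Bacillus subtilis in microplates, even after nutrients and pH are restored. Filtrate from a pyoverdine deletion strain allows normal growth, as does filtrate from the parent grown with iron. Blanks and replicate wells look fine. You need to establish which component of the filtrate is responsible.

Run a dose series of purified pyoverdine spanning the concentration in your inhibited wells. Capture it on C18, rinse with water, elute with 70% acetonitrile, dry it and confirm purity by HPLC. Keep the indicator and broth unchanged, and include wells with solvent alone and with iron-saturated pyoverdine.

Your existing controls cannot replace this test. Both switch off the pyoverdine pathway, and any other antimicrobial relying on its machinery or signalling would vanish too.

Next, grow the producer in glucose minimal medium and in casamino acids. Measure pyoverdine in each, and compare their extracts in one assay broth. An extract rich in pyoverdine that permits growth argues that pyoverdine is not enough.

If matched doses flatten the curve and activity purifies with pyoverdine, name it. Relief by iron loading then supports iron withholding. If they barely slow growth, partition the culture with ethyl acetate, separate both phases by reversed-phase HPLC through a hold at 100% acetonitrile, and test every fraction beside its mutant counterpart. Meanwhile, record the inhibitor as unknown.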